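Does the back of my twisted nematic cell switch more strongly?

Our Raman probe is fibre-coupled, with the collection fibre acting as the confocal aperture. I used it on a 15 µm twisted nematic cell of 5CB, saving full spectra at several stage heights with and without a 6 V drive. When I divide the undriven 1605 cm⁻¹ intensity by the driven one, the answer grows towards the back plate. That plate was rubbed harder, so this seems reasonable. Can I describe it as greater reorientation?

Switching a liquid crystal changes its refractive index, so the focus and collected signal change by different amounts at different depths, even with the stage still. That holds for fibre collection too, and it could produce most of your trend, however plausible the rubbing explanation is.

Divide each 1605 cm⁻¹ intensity, S, by the polarisation-insensitive 625 cm⁻¹ intensity, N, from the same spectrum. First confirm on an aligned, untwisted cell that N stays constant as you rotate the polarisation. Then compare R = (S_off/N_off)/(S_on/N_on) across depths. Only a difference that survives beyond the noise can support unequal reorientation.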